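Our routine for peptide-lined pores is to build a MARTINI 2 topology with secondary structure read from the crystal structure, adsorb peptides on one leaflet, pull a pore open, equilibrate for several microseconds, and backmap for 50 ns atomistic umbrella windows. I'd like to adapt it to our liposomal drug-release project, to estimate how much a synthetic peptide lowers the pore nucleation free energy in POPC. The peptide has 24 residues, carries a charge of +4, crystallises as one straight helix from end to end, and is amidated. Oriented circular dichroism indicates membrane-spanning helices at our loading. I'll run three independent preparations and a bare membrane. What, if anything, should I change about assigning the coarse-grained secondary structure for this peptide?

The assignment deserves scrutiny because MARTINI 2 holds secondary structure fixed and uses it to set backbone polarity. Whatever is read from the crystal will persist through adsorption, pore opening and equilibration, and 50 ns atomistic windows cannot be relied on to undo it. Three preparations would all share any error.

The first risk is therefore importing a feature that does not belong in the membrane. A crystal kink or frayed segment assigned as coil would become a permanently flexible, more polar stretch, potentially changing how the peptide lines the pore. This peptide is one uninterrupted helix, so there is no such feature to inherit.

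The opposite risk is enforcing a helix that the membrane would not support. The peptide may be disordered in water, but the calculation starts from the bound state, so solution folding does not enter the nucleation free energy. For the inserted state, oriented circular dichroism supports helices at the relevant loading. It cannot exclude local bending, but 24 helical residues extend about 3.6 nm, enough to span the roughly 3 nm hydrocarbon core of POPC without unwinding or severe mismatch. Adding a hinge would replace an assignment consistent with both observations with a guess.

The ends could fray, but the standard assignment already gives helix termini more polar backbone beads, and local fraying is among the faster motions available after backmapping. Amidation matters separately, since a default charged C-terminus would turn +4 into +3 and put a spurious carboxylate at an end that may need to cross the bilayer.

I would keep the crystal-derived, continuous helical assignment and proceed with the three preparations and bare membrane as planned. Just confirm when building the topologies that the C-terminus is neutral and the net charge is +4 at both resolutions.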